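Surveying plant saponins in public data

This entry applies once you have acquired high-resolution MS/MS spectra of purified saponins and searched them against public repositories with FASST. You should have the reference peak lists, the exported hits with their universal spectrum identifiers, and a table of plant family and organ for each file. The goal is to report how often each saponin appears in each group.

1. Obtain the raw spectrum for every hit, and shelve those you cannot. The exported cosine describes simplified spectra, so counting from it can greatly exaggerate occurrence.

2. Rescore all hits, because occasional visual checks cannot remove errors in bulk. This step matters most. Pair unfiltered peaks one-to-one within 0.02 Da and apply Σ(aᵢbᵢ)/√(Σa² × Σb²) to consistently scaled intensities. Keep unpaired peaks in the denominator so that disagreement lowers the score.

3. Accept raw cosines above 0.7 with three or more shared ions. Inspect borderline cases and two-ion sodium adducts, since fixed cutoffs can misjudge them.

4. Log the proportion retained per reference, as no single correction suits all saponins.

5. Query established libraries at identical thresholds, omitting putative entries. Report the proportion of accepted hits whose reference matches an isomer or different structure, which sets a floor on ambiguity.

6. Add the plant metadata last and count samples. Check instrument type, which can mimic a botanical pattern.

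7. Confirm important findings with standards, because matches remain putative. A rejected noisy spectrum does not establish absence.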